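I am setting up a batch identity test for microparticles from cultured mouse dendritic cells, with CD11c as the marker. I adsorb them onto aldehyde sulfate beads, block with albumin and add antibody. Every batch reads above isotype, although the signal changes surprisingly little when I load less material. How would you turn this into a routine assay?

Base acceptance on a comparison with CD11c-negative microparticles. Your antibody may bind latex or antigen-free membranes more than the isotype does, letting the wrong material pass.

First, stain blocked beads containing no particles. Try glycine plus 5% bovine serum albumin, and verify it, because blocking succeeds in some labs and fails in others.

If those beads stay bright, try labeling before coupling. Incubate about 15 µg of particle protein with antibody in 100 µl for 15 minutes. Wash for one hour at 20,000 × g, resuspend in 1 ml, and leave overnight at 4°C with 1 µl of beads. Finish with a 300 × g wash. Process an antibody-only tube to reveal carried-over aggregates.

Neither order is proven superior. With either, run equal amounts of particles from confirmed CD11c-negative mouse cells, matching serum-free culture, handling and antibody exactly. Include a known positive too. Pass a batch only when its excess over the negative particles consistently exceeds the variation among negative preparations.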